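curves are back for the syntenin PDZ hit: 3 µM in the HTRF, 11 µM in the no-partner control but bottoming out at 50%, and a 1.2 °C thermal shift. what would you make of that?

I'd treat it as a plausible weak binder, but wouldn't trust the 3 µM yet, and 1.2 °C is only suggestive. If the control is dual-tagged syntenin, activity there is no reason to reject it: real binding could lower both signals, perhaps by changing tag geometry or self-association. Limited solubility or detection interference could look similar, and are likelier if the control contains no syntenin.

- Check the raw donor and acceptor counts, and run a tag-only control, such as His-tagged GST, with matched protein concentration, antibodies and buffer. Comparable activity there points to interference, while a flat curve justifies testing direct binding.
- Measure solubility and repeat with 0.01% Triton X-100. Precipitation near the plateau or lost potency suggests insolubility or aggregation.
- Repeat the melt across concentrations with matched DMSO, looking for a reproducible, dose-dependent shift.

Before committing chemistry, test fresh solid by SPR or HSQC NMR on GST-free syntenin, including competition with partner peptide. Specific, competitive binding would justify keeping it.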